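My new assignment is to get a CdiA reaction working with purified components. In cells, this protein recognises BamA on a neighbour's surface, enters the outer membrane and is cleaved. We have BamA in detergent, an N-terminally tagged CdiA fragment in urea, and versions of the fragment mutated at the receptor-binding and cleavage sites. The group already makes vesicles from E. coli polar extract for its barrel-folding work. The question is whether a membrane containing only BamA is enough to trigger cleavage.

The decisive step is to build the vesicles from DMPC, the saturated C14 phosphatidylcholine. Our extract is good for BamA-catalysed folding, but CdiA seems to use BamA only as a docking site and then insert itself. In extract I should expect no detectable cleavage, and I might wrongly conclude that a cellular factor is missing. It is not even especially native, since it lacks lipopolysaccharide.

The usable range is narrow. Saturated C10 and C12 PC work less well, while longer saturated PC, unsaturated PC and short-chain PE or PG are likely to give nothing. I do worry that a thin PC bilayer will admit CdiA without a receptor, but in DMPC that should account for only about a tenth of the protein, against roughly seven tenths or more with BamA. I can measure a background of that size and live with it.

Here is my bench plan.

1. Add 40 µl of sonicated aqueous DMPC at 20 mg/ml to 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. Make a matching preparation without protein.
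2. Leave both on ice for five minutes, add 8 ml of detergent-free buffer, and chill for 30 minutes.
3. Spin for two hours at about 250,000 × g, resuspend in 200 µl, and sonicate briefly until translucent.
4. Mix about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea. Sample over four hours at a steady 25 °C, since DMPC melts near 24 °C.
5. Blot for the tag and calculate cleaved/(cleaved + uncleaved).

The binding mutant should fall close to the empty vesicles, and the cleavage-site mutant should remain whole. If cleavage is weak, I will pellet and wash with carbonate to see whether insertion failed too. These expectations rest on a single fragment, and they do not tell me what happens in membranes with lipopolysaccharide.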